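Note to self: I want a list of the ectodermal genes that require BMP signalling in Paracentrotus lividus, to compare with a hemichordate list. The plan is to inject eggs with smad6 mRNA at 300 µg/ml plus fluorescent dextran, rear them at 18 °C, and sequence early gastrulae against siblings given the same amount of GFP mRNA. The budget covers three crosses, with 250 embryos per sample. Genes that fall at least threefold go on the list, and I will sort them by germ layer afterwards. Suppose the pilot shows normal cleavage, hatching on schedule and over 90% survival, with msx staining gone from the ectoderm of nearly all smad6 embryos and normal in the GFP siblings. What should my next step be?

The pilot deals with the obvious worries. Normal cleavage, timely hatching and high survival argue against general toxicity or a large delay, and normal msx in the GFP siblings clears the injection itself. Losing msx in nearly all smad6 embryos suggests that delivery and dose are sufficient. Three paired crosses of 250 embryos per sample should support a threefold cutoff, and sorting by germ layer afterwards is workable, although expression elsewhere will mask some ectodermal changes.

The remaining question is why msx disappeared. In this embryo, Nodal specifies the ventral ectoderm and switches on bmp2/4 there, and BMP then signals on the dorsal side. Blocking BMP removes msx, but so does blocking Nodal upstream. Smad6 prefers the BMP branch, yet an overexpressed inhibitory Smad may also interfere with Nodal signalling. Embryos in either condition would cleave, hatch and survive, so nothing in the pilot separates them.

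The two conditions would give quite different lists. With BMP alone blocked, dorsal genes should fall while ventral genes persist or expand. With Nodal blocked too, ventral genes such as chordin and goosecoid would also fall and be labelled as requiring BMP. They are ectodermal, so sorting by germ layer would keep them, and all three crosses would agree. In the hemichordate comparison, that error could look like an evolutionary difference.

You could spot the problem in the sequencing results, but by then the budget would be spent. A ventral marker distinguishes the two conditions beforehand for the price of one staining.

Your next step should be an in situ for the Nodal target chordin on smad6 and GFP early gastrulae at the present dose. If it persists or expands, sequence as planned. If it is lost or clearly weakened, lower the dose until chordin is retained while msx stays absent, and hold the sequencing until then. I think the current dose is more likely than not to pass, but I am not sure enough to stake all three crosses on it.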